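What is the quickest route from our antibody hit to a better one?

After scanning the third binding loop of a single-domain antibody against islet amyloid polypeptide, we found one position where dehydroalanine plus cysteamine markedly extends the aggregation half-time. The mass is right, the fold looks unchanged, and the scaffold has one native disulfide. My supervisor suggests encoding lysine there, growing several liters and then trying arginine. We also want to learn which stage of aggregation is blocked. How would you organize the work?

Hold off on the large culture, and assume for now that the improvement requires the chemically made antibody. Lysine can miss a cysteamine adduct's benefit even after identical treatment, and a sensitive loop may lose its original activity too.

Passing through dehydroalanine scrambles the alpha carbon into a D/L mixture that translation cannot produce. The D form might be responsible, or the reactions might nudge the loop into another conformation. Neither idea is established, and your quality checks exclude neither.

1. Start with the deciding experiment. Put the parent, adduct, lysine mutant and lysine mutant given the full chemical treatment into one dilution series. The treated mutant tests whether the procedure alone is responsible.
2. Place cysteamine at neighboring positions to look for a general charge effect. Also treat the parent and confirm that its mass stays constant, to check for reaction at the disulfide.
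3. Fit unseeded curves for k₊kₙ and k₊k₂, where k₊ describes elongation, kₙ primary nucleation and k₂ secondary nucleation. Measure elongation separately with roughly 30% preformed seeds. Move to lysine only if its mechanism and dose response match the adduct's.
4. Until then, produce the cysteine precursor. At small scale, reduce and desalt it, then incubate 75–100 μM protein with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C. Add 500–1,000 equivalents of cysteamine, allowing about an hour for an accessible site. Let LC-MS set the timings, and retest the activity of larger batches, since epimers have identical masses.
5. Seek improvements among cysteamine's near relatives, such as its dimethylated analogue, checking melting temperature as well as inhibition.

To explore the cause, you could alkylate the precursor with 2-bromoethylamine, giving the same side chain entirely in the L form. That control is an untested suggestion.

The evidence behind this warning is slim, so let your own comparison decide. The epimer issue does not arise with chemistry that leaves the alpha carbon intact.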